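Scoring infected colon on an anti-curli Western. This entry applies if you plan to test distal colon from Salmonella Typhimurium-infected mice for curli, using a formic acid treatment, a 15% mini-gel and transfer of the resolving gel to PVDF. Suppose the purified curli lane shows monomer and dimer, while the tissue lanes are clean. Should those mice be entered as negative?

Do not enter them as curli-free. One acid treatment gets bands from purified curli but leaves the signal from infected colon in the well, which a transfer of the resolving gel alone discards. The likely cause is that incompletely depolymerized fibers are too big to enter the gel.

Repeat the preparation as follows.

1. Boil 50 mg of liquid-nitrogen-ground tissue in 500 µL of 1× SDS sample buffer for 10 minutes. Centrifuge (25,000 × g, 5 minutes) and rinse the pellet twice in water.
2. Carry out three full rounds of 90% formic acid (500 µL, fume hood), freezing (−80°C, 1 hour) and lyophilization (24 hours, acid-compatible equipment).
3. Resuspend in 50 µL of 1× sample buffer, clarify (25,000 × g, 2 minutes), and load 20 µL without boiling.
4. Transfer the entire gel, including the stacker and wells, and probe with polyclonal anti-curli serum. Include the standard and identically extracted uncolonized colon.

This procedure yields monomer and dimer, although some infected animals still show neither. Treat signal restricted to the well as inconclusive, and log every sample that lacks subunit bands as "CsgA not detected."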